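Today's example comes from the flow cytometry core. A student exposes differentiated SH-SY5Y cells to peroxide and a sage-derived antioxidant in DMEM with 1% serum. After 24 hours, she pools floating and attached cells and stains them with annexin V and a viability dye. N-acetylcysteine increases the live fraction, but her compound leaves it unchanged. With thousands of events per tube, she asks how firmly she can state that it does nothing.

Each dot on her plot is a cell whose fate was shaped in the culture well. Collecting more dots only sharpens the answer for that medium. Low-serum DMEM can conceal protection that emerges in Neurobasal without any pretreatment, and N-acetylcysteine, being effective in both, would look reassuring either way.

She should divide her wells a day before exposure. Half get her usual DMEM, and half get phenol red-free Neurobasal-A, 0.4% antioxidant-free B27 and antibiotics, without serum. In each, she checks compound toxicity and titrates peroxide to matched injury. She then adds finely stepped doses with the peroxide for 24 hours, alongside 1 mM N-acetylcysteine and 5 µM carnosic acid.

Using live fractions within each medium, she computes 100 × (cotreated − peroxide alone) / (vehicle − peroxide alone), with confidence intervals, and tests the compound-by-medium interaction. WST-1 and LDH, with cell-free controls, provide confirmation.

Carnosic acid is the sole example behind this advice, from a single laboratory, so those tubes check whether it holds for her. Until then, her negative covers only DMEM at that injury level.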